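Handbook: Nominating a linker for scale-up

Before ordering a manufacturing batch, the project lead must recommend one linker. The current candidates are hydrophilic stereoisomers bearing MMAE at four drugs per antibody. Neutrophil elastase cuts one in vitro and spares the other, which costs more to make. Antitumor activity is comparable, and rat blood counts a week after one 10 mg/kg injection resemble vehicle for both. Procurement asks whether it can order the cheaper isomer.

1. Hold the order until repeat dosing is complete. First-week counts seem mainly to reflect hydrophobicity, which these isomers share. Damage from cleavage appears to build gradually, so the cheaper linker has not yet been cleared.
2. Put both linkers on the same nontargeting antibody and verify comparable loading, plasma binding and antibody exposure. Otherwise, a difference could have several causes.
3. Give vehicle or either conjugate intravenously at 10 mg/kg on days 1, 8, 15 and 22, using five or six rats per group. If money is short, omit interim necropsies and preserve every dose, since accumulation is what you are testing.
4. Count neutrophils and reticulocytes before the day 8 and day 22 injections and on day 29. Base the nomination on the late comparison between isomers.
5. Grade myeloid and erythroid cellularity in sternum and femur on day 29 to confirm the blood findings.
6. Favor the resistant isomer if it spares marrow. If both remain similar, cost can reasonably decide, although this schedule has little evidence behind it and cannot exclude later injury.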